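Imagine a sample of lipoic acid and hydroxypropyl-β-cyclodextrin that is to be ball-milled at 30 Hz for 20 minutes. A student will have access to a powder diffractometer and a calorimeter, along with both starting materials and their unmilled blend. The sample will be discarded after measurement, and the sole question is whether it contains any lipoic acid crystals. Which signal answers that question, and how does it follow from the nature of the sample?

This kind of milling can leave powder roughly a third short of drug, which matters whenever someone weighs a dose from it or infers content from its appearance. Here nobody will do either. The question concerns only crystals in the collected sample, so ordinary powder diffraction applies.

A crystal has regularly spaced planes. X-rays scattered from planes a distance d apart reinforce one another when nλ = 2d sin θ, where λ is the wavelength, θ is the Bragg angle and n is an integer. Randomly oriented crystallites therefore give sharp peaks at characteristic angles. Amorphous material lacks that long-range order and gives broad halos. A mixture shows the peaks on top of the halos.

It follows that the student should scan pure lipoic acid to locate its reflections, the cyclodextrin to obtain the background, and the blend to confirm that the peaks are visible. The milled sample is then scanned identically. Matching peaks indicate residual crystals, and their absence means none are detectable. Calorimetry can miss such crystals, so use the diffraction pattern to give the answer.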